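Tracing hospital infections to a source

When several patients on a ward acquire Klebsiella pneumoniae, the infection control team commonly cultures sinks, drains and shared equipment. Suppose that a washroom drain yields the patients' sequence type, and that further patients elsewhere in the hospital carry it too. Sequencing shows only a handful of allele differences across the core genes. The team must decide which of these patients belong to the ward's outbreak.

Membership is best judged by shared descent. A successful lineage may enter a hospital repeatedly, while the population in one drain accumulates changes unevenly. An independent introduction can therefore be closer to typical outbreak isolates than a divergent true member is. When distances overlap in this way, no cutoff separates them cleanly.

Begin by sequencing many isolates from the suspected source, to distinguish its shared variants from individual ones. Include epidemiologically unrelated isolates of matching type and a related outgroup.

Next, combine assembly-based and assembly-free allele calls, omitting missing loci separately for each pair. Assembly-based calls can also serve alone. Assembly-free core calls alone are less dependable when only a few loci mark the boundary.

The central step is to construct a neighbor-joining tree rooted on the outgroup. It can place a divergent member on a long branch within its own clade. UPGMA imposes equal rates and may join the outsider first. Single linkage also follows raw distance, and minimum spanning trees can leave the boundary ambiguous. Provisionally include isolates in the clade containing the source and linked patients, and present distances with the tree.

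Confirmation by whole-genome MLST or SNPs is always required. For SNPs, align reads to a closely related reference, ideally closed, and remove dense variants, meaning three or more within 1,000 bases. Infer a maximum likelihood tree with bootstrap support, then check the counts again with the outgroup removed.

Finally, list the variants distinguishing each excluded isolate from every member. Resolve disagreements in the reads, since methods count indels, tandem repeats and intergenic changes differently. Decide membership together with patient movements and exposures.

The evidence behind this procedure is narrow and derives from Listeria. In each application, test it by checking that the known unrelated isolates fall outside the clade.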